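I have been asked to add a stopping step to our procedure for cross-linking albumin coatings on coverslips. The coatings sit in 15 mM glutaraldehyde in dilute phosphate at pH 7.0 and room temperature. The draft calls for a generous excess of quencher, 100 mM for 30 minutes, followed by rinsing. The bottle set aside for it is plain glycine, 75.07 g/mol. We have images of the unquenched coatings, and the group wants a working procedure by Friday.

Is there any reason to distrust a generous excess here? There can be when the quencher is an amine hydrochloride. With lysine hydrochloride, each increase in amine is an equal increase in chloride, and the added salt appears to slow the reaction with glutaraldehyde. In that case I would compare time courses at several doses, with a salt-matched control, before choosing one.

Our bottle is plain glycine, however, and the formula weight confirms it. It dissolves as a zwitterion with no counterion, and reaching pH 7.0 takes very little base. Raising its concentration therefore adds no chloride and almost no ionic strength. A salt-matched control would have nothing to match. I will use the ordinary excess as drafted.

1. I will dissolve 0.751 g of glycine in about 90 mL of our phosphate buffer, adjust to pH 7.0 if needed, and make it up to 100 mL with buffer. That gives 100 mM.
2. At the end of cross-linking, I will draw off the glutaraldehyde in the fume hood and rinse the coverslips once with buffer.
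3. I will immediately cover them with plenty of glycine solution and rock them for 30 minutes at room temperature. On the first batch I will check that the pH holds.
4. I will wash them three times in fresh buffer, for five minutes each, to remove glycine and soluble products.
5. I will image the coatings after washing and again the next day to confirm that their appearance has stopped changing.

No quench is instantaneous, so I will keep the timing identical between batches. If anyone later wants to grow cells on these coatings, we should assay residual aldehyde first. For Friday, the procedure will specify 100 mM glycine for 30 minutes, followed by three washes.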